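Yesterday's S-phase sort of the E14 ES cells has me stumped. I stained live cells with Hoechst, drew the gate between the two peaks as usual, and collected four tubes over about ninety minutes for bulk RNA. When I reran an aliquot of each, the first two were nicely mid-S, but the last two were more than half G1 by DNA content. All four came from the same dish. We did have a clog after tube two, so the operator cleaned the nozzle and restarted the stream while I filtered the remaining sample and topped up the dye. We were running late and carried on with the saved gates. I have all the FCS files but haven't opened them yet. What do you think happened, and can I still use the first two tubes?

Most likely the Hoechst signal shifted upwards after the clog, moving G1 cells into your saved S gate. Topping up the dye is the main suspect, since live-cell staining depends on concentration, cell density and time, and brighter G1 cells would land exactly where you were collecting. The restart could also have changed alignment or laser delay. The first two tubes are probably fine, since they preceded both changes and reanalysed as mid-S.

Open the FCS files and plot Hoechst area against time on a linear scale, then overlay the parent singlet histograms from before and after the clog with your gate showing. If the G1 peak has moved into the gate, you have your explanation. A Hoechst change with steady scatter, especially one that keeps creeping upwards, points to the dye, while an abrupt change in scatter or other channels too points to the instrument. If the peaks haven't moved, suspect an incorrect drop delay after the restart, and ask whether it was recalibrated. That is less likely, because it should give something resembling unsorted E14 cells, which are usually well under half G1.

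Use tubes one and two provided their time traces are stable and the RNA is good, ideally with a RIN of 8 or above. They come from one dish, so they count as one biological replicate and can be pooled. Leave out three and four, which are too mixed to serve as either S or G1 samples.

Next time, stain at a fixed density, around a million cells per ml with 5 to 10 µg/ml Hoechst 33342 for 30 to 45 minutes at 37°C. Filter before starting and hold the cells cold in buffer with the same dye concentration, without topping up. After any interruption, check the drop delay, record a fresh histogram and reset the gate against both peaks. Take a small purity aliquot and lyse each tube as it finishes, so delays don't affect the RNA.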